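In cultured, newly excysted juveniles of the liver fluke Fasciola hepatica (Italian strain), niclosamide, its ethanolamine salt and the related compound MMV665807 stop all movement, yet most juveniles still stain as alive after three days. This holds even at about a thousand times the concentration that halves movement (the motility IC50). Counting motionless flukes as dead therefore greatly overestimates killing.

Movement stops while membranes remain intact and enzymes stay active. The flukes do swell, however, and whether they can recover or are slowly dying isn't established.

Potency against movement does not estimate killing either. Triclabendazole has a far higher motility IC50, yet in this susceptible strain it kills about half the juveniles at 10 µM and essentially all at 40 µM within 72 hours. Both doses abolish movement, so stillness matches death only at the higher one.

Before claiming killing, stain a few wells of your own immobilised flukes. This separates live-staining from dead flukes that movement cannot tell apart.

1. Include solvent-only and killed controls. For the latter, first try 40 µM triclabendazole for 72 hours on a susceptible strain.
2. Immediately after the final motility reading, wash the same flukes three times with phosphate-buffered saline at 37°C.
3. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, in 60 µL per well. The first turns green with enzyme activity, and the second stains membrane-damaged cells red.
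4. Incubate for 20 minutes at 37°C in the dark, then image both channels.
5. Count green-only flukes as viable and red-only flukes as dead, and list ambiguous ones separately.

Solvent controls should be green and killed controls red. If they fail or staining is ambiguous, fix the stain before estimating survival. Otherwise, report motionless green flukes as immobilised but viable at that time. Credit deaths to the compound only if they exceed the solvent control across replicate wells. To learn whether green flukes recover, first try washing out the drug and continuing culture.

Buparvaquone and benzamidoquinazolinone cut movement by about 90% and also leave most juveniles viable. Whether the same gap occurs in other strains, older flukes or other parasitic worms isn't established, so check there with a viability stain and both controls before scoring stillness as death.

Movement alone is enough to rank compounds for motility inhibition, and clearly moving flukes can be counted as alive. If movement is all you recorded, report motility inhibition, enter survival as "not determined", and run an independent viability test before calling the compound flukicidal.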